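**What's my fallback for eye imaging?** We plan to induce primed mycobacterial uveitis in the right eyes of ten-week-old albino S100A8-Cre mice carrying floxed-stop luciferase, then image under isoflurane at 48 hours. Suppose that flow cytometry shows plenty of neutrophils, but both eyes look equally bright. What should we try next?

**Best answer:** Your detector collects light from the site and from everything around it. When the surroundings shine too, a real local increase can vanish in their variation, and collecting for longer boosts both.

With this driver, bare skin emits even in healthy mice. That probably obscures the eye, although neutrophil oxidants and proteases might also impair luciferase. Either way, you'd be scoring a diseased eye as normal.

Image the excised globes, cleaned of periocular tissue. A difference that emerges only then points to masking. For live work, move to LysM-Cre, which is less selective but, on the modest evidence available, gives the contrast between eyes that S100A8-Cre lacks. Score each session as (right eye flux − left eye flux) / head fur flux, because background drifts. Commit a cohort once a pilot score exceeds baseline and sham values and follows your cytometry, with a peak expected around day 2.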